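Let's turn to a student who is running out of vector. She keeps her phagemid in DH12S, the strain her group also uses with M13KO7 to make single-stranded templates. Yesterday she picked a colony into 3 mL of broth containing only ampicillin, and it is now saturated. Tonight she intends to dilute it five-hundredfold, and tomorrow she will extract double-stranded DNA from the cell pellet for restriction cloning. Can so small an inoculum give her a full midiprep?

Yes, it can. Dilution becomes a worry when you have infected DH12S with M13KO7 to collect secreted single strands, because that harvest depends on how many cells you originally infected. Labs disagree even about that, so you would check diluted and undiluted cultures on a gel. But look at what she is collecting. She wants plasmid from inside cells that never received helper. It replicates as they divide, and selection maintains it, so growth gives her more DNA. She should dilute, grow overnight and do her usual midiprep.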